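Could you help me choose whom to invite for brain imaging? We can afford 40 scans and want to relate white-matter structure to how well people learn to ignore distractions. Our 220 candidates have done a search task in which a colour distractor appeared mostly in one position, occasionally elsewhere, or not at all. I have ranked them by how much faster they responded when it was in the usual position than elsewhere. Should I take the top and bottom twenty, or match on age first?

Check the ranking before booking anyone. People who are strongly captured by distractors have more to suppress, so your groups could differ mainly in distractibility.

From mean correct response times, calculate suppression, S = rare − frequent, and capture, C = rare − absent. Give each score its own half of the rare-position trials to avoid shared noise.

Estimate both reliabilities over thousands of random within-condition splits, correcting with 2r/(1+r). Then plot odd against even scores, flag squared robust distances above 13.8 using the minimum covariance determinant, and estimate again without those people. Report both versions, since extremes may be genuine. If reliability collapses, most of your ranking is noise and cannot justify the scans. Extra sessions might help, but that is unproven, so check retest agreement first.

If it holds, choose high and low scorers with comparable capture and age. Matching on noisy scores leaves some confounding, so later model all three conditions hierarchically alongside the imaging measure. Credit learning only if the association survives both capture adjustment and outlier removal.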